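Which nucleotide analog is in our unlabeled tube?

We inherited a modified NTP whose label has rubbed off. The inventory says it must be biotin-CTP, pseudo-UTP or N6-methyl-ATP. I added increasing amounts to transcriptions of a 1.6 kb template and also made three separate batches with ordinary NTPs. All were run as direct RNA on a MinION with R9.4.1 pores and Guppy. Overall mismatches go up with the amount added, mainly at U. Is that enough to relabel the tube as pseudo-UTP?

No, because biotinylated C produces that pattern too. Guppy already struggles most with U on these pores, and the extra errors from a modified C can fall mainly at U. Methylated A, meanwhile, may hardly move the totals.

Your three ordinary batches allow a better test, in which every position gets its own baseline.

1. For each site in each sample, divide mismatches by the sum of matches and mismatches.
2. Use the scatter among ordinary batches to decide how much depth you need and how large a change exceeds noise.
3. Subtract each site's average ordinary rate from its rate with the analog, and sort the results.
4. Tally the reference letters in the top and bottom 5%, roughly 80 sites apiece.

A letter overrepresented at the top, against both the bottom and your template's composition, suggests the parent base. Try other cutoffs, and make sure that ranking ordinary batches against each other favors no letter.

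This approach has had little validation across templates, so confirm the tube's contents by mass spectrometry before relabeling it.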